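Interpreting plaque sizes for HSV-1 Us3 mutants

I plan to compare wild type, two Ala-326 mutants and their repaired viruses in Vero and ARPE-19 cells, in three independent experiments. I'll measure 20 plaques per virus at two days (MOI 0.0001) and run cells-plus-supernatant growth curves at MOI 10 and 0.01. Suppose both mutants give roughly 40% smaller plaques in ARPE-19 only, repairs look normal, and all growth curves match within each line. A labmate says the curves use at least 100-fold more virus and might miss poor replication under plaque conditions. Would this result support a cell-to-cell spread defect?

Plaque size responds to how much virus each cell makes, how soon it makes it, and how efficiently that virus reaches neighbours. Your labmate is right that a replication defect could shrink plaques, so the question is whether one could hide from your curves.

What matters is the dose each infected cell receives. At MOI 0.01, about 99.5% of initially infected cells receive a single infectious unit, essentially as at 0.0001. The hundredfold difference changes the number of starting foci, while each begins in much the same way. A defect masked by multiple incoming genomes could hide at MOI 10, but should show at 0.01. If spread were normal and poor replication alone shrank plaques by 40%, I would expect that shortfall to compound over successive rounds and give lower or delayed titres. Provided you sample before the plateau, including around 24 and 48 hours, matching curves make that explanation unlikely.

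You might also wonder why a spread defect would leave the multistep curve untouched. In liquid medium, released virus can reach distant cells and compensate, whereas a plaque assay that restricts this route depends on transfer between neighbours. Titration also resolves modest differences less well than plaque measurement does. The observations are therefore compatible, as long as your plaque medium contains neutralising antibody or a viscous overlay. Neutralising antibody gives the cleanest exclusion of cell-free spread.

Yes, this result would support a cell-to-cell spread defect in ARPE-19 cells. Two mutants agreeing, with normal repairs, ties the phenotype to Ala-326, and the curves argue against impaired production of infectious virus. I would report that the substitutions reduce cell-to-cell spread in ARPE-19 but not Vero cells, without detectably affecting replication. You do not need a growth curve at MOI 0.0001 to say that.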